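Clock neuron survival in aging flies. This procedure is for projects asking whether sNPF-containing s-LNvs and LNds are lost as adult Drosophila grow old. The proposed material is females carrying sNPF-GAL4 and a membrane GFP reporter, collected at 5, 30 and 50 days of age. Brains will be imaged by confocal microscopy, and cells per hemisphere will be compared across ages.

1. Stain about five young female brains for GFP, PDF and Timeless at zeitgeber time 20. One sNPF-GAL4 line leaves these neurons mostly unlabeled even with antibody-stained 40xUAS-mCD8::GFP, so missing fluorescence cannot establish death.
2. Score GFP within marker-identified s-LNvs and LNds. This count is your baseline, whereas the mapped four and two per hemisphere only describe the peptide.
3. Look for bright mushroom bodies, which show that the cross and GFP staining succeeded.
4. If clock labeling is scarce, drop the driver and compare ages using PDF and Timeless counts.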